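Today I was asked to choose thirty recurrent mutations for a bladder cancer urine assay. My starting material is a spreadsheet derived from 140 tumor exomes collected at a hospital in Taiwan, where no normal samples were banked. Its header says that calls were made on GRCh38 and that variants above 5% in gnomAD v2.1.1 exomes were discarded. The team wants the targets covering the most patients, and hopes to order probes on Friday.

Sorting by patient count would favor any common inherited allele that escaped the filter, and a probe for one would light up in healthy carriers. Such escapes are plausible here. That old annotation can lack even an allele most people carry, so a blank frequency tells me nothing about rarity.

I need to rebuild the sheet before ranking it. I'll normalize the original calls, attach current ancestry-matched frequencies, and preserve blanks as unknown. A variant goes if it exceeds 5% anywhere among gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes and a Taiwanese panel. The newer exome release will probably matter most, perhaps increasing removals by tens of percent. I'll measure that on the same calls as 100 × (new removed − old removed) / old removed.

Next I'll review the discards for useful cancer hotspots and look up my leading targets in a second local resource. Any target with a 40–60% allele fraction in most carriers gets marked as possibly germline. Before we commit to probes, I'll ask whether some carriers can supply normal tissue to confirm somatic status.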